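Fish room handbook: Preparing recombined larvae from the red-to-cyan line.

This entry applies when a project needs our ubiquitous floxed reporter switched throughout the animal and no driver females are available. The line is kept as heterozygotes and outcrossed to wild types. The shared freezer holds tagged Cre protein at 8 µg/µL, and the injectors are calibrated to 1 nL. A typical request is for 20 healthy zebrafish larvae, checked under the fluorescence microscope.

1. Use 1 ng of TAT-Cre per embryo. An mRNA-style dose of 100 pg produces no detectable switching, probably because the embryo makes no more of the injected protein.

2. That morning, mix 1 µL of stock with 7 µL of ultrapure water on ice. This gives 1 µg/µL, since ng divided by nL equals µg/µL.

3. When unsure, favour 2 ng. Mosaics dominate at 0.5 ng, while heavy losses belong to doses around 10 ng.

4. Inject 80 eggs for 20 larvae. Half are carriers, and about two thirds of those should be usable, leaving some spare.

5. Place the drop inside the single cell, because the tag does not make delivery into the chorion effective.

6. On day four, keep evenly cyan larvae without red. Cyan alone does not exclude mosaicism.

7. Compare with uninjected and mock-injected siblings to separate toxicity from background losses. Double the dose for healthy, mostly mosaic clutches, and lower it for clear excess damage.

8. Check new lots at 0.5, 1, 2 and 5 ng, because evidence across lots is lacking.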